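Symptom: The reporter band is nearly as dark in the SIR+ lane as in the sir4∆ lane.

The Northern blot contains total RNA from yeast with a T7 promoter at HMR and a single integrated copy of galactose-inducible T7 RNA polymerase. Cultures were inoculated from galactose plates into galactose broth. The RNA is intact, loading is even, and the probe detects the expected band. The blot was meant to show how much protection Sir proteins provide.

**Likely cause:** The cells were induced for too long. Silent chromatin resists T7 polymerase initially but leaks over time, so continuous induction can conceal most of the protection. Reprobing the same RNA will not help.

**Remedy:** Return to stocks and use galactose-free plates. Grow both strains in 2% raffinose to OD600 0.7, reserve uninduced cells, and supply galactose at 2%. Prepare lanes from cells collected 0.5, 1, 2, 4 and 8 hours later. Normalize each band to a loading control, then divide sir4∆ by SIR+. Report an early ratio, with its time, where the mutant band is strong and SIR+ resembles the uninduced lane. Two hours is a starting guess based on multicopy expression at one locus, so let your own series set the timing for an integrated gene.

**If the SIR+ band disappears:** Blot serial dilutions of sir4∆ RNA at constant total loading. The greatest dilution still detectable gives a lower bound on repression. RT-qPCR may provide an actual value.

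**Also verify:** Polymerase immunoblots should match between strains, and polymerase-free controls should show how much signal is background.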